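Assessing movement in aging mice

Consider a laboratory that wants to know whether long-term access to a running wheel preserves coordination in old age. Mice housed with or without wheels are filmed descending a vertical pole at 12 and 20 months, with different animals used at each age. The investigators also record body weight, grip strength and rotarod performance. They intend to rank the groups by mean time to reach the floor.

A quick ranking could award the best coordination to the mice least able to hold on. An animal that slides may arrive well before one that grips at every step. Huntington's disease models illustrate the risk: BACHD mice from 2 to 12 months old, and young N171-82Q mice, can descend sooner than healthy controls while performing poorly on the rotarod. Other models and ages are slower. The mechanism is unproven and laboratories report differing results, so the direction in aging mice must be checked with a pilot on the same apparatus.

From each video, record the delay before starting, the turning time and the total time, and count slides and falls. Compare groups at each age with two-sided tests, first using all trials and then only controlled descents, stating how many trials each group lost. Since exercise can alter body mass, repeat the comparison using mice within two standard deviations of the mean control weight. Finally, set the times beside rotarod performance and grip strength divided by weight. A faster group that makes more errors has not shown better coordination.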